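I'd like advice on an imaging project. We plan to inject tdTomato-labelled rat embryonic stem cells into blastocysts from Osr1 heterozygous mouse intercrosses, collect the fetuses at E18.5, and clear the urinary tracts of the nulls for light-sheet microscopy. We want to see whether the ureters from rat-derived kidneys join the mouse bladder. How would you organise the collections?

The usual approach is to image near term, when the junction is well formed, but by then you may have lost every embryo with a rat kidney. Nulls make kidneys only when their tails are more than about 30–40% rat, and strongly chimeric embryos do not live past E14.5, probably because of heart defects. Your E18.5 nulls could all be weak chimeras without kidneys, even if the injections worked.

Dissect at E13.5, when rescued kidneys can be recovered. Give every embryo a record of viability, genotype and kidney number, and measure the tdTomato-positive fraction of its tail by flow cytometry. Plot kidney number against that fraction for nulls and for their littermates. An empty tract tells you little in a null below the threshold.

Keep kidneys, ureters and bladder together for clearing. The junction is still remodelling at this age, so compare it with stage-matched controls. Spare kidneys can be cultured on filters for five to seven days to follow early tubules, but isolated explants cannot show bladder insertion.

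Book the microscope for intact E13.5 tracts, and make the early connection your endpoint.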